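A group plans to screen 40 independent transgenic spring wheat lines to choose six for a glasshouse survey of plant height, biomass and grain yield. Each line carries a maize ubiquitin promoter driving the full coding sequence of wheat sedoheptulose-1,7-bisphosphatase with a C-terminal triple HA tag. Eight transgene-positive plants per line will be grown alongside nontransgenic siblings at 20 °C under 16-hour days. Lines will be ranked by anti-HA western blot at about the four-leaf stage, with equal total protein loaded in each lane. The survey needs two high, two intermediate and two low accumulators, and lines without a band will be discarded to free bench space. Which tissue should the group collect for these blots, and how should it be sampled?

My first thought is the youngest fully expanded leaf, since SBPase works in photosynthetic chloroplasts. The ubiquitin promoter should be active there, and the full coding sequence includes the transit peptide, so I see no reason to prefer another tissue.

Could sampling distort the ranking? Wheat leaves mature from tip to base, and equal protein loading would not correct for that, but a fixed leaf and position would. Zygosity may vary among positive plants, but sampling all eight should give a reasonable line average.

Is there any specific reason why a useful line would give a blank leaf blot? Chloroplast import removes the N-terminal transit peptide, which leaves a C-terminal tag in place. The enzyme normally accumulates in mature leaf chloroplasts, and that is also where extra enzyme would be expected to affect growth and yield. A line with no band there, on a blot that has worked, is therefore a reasonable one to discard.

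I would collect the middle 3 cm of the youngest fully expanded main-shoot leaf, with its ligule visible, probably leaf three. I would take the same leaf from every plant at a fixed time a few hours into the light period and freeze it immediately in liquid nitrogen. Equal weights from the eight plants per line would be pooled for denaturing extraction, with the nontransgenic siblings treated identically.

My one precaution is a shared positive extract on every gel, so that signals can be compared across blots. I am confident that this will separate high, intermediate and low accumulators, although close neighbours may swap places.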